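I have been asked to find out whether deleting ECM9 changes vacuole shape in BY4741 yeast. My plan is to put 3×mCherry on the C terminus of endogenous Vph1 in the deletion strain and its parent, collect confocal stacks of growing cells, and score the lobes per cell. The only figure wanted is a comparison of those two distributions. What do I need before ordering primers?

This mutant and this tag make me pause, because together they cause trouble at the cis-Golgi. Strains with 3×mCherry on Anp1 or Mnn9 are hard to obtain in ecm9Δ, although the evidence is only failed construction and is thinner for Mnn9. Most Golgi glycosyltransferases are also reduced in Golgi purified from the mutant, going by one purification approach. If I were counting cis cisternae, I could end up without a strain, or read a faint marker as missing compartments.

But I am scoring vacuoles, and my marker is Vph1. It accepts this very tag in this mutant and background, and it localizes normally. Whatever lies behind the trouble with the Golgi enzymes, my lobe counts do not depend on either of them. I have no reason to screen replacement markers or add a Golgi label.

I will order the Vph1 primers, confirm integration as usual, and image both strains under the same growth conditions and microscope settings. Then I will score the lobes blind to genotype, using Vph1-3×mCherry as planned.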